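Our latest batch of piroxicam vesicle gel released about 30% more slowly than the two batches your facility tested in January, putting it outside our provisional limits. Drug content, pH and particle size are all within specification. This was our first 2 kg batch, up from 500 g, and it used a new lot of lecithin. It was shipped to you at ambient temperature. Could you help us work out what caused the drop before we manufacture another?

Our first suspect is scale-up, since different mixing and cooling can stiffen a gel without changing content, pH or size. We suggest checking in this order:

1. Run shipped gel, your unshipped retain and a January retain together, allowing for its age. If only the shipped sample is slow, use temperature-controlled transport. If all are, we should check our test.
2. Compare rheology and look for piroxicam crystals under polarised light. Higher viscosity points to mixing or polymer hydration, while crystals point to dissolution or cooling.
3. Make small batches with each lecithin lot using the original process. If the slowdown follows the lot, compare phosphatidylcholine content and tighten that specification.

Please send the retains, batch records and lecithin certificates. If you must manufacture now, 500 g with the old lot is safest.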